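A mutant lamin sitting neatly at the nuclear rim is easily taken for a healthy one. Lamins normally assemble into a mesh there, but many also carry a lipid anchor, which can hold them in position even when they assemble poorly.

Likewise, a crawling worm can clear embryos from its fertilization pouch despite a gene knockdown that often stalls them once it is immobilized. Body movement possibly supplies the missing push. In either case, a second means of success can conceal failure of the first.

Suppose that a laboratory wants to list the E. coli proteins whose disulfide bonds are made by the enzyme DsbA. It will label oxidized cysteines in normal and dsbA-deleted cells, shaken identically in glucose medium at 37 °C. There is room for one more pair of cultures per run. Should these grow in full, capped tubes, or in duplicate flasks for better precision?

A finished bond carries no record of its maker, so any other source will make the enzyme seem less important. Here the counterpart of the anchor, or of crawling, is probably oxidation by air. Some substrates acquire their bonds in aerated cells without DsbA, and duplicate flasks would merely repeat the underestimate.

Choose the tubes. Grow both strains in completely filled, sealed 15 mL screw-cap tubes, keeping the shaken pair alongside. Harvest by an optical density of 0.4, straight into ice-cold trichloroacetic acid at 10% final. Within each oxygen condition, shortlist proteins reproducibly carrying at least 1.5 times as much label per unit protein in normal cells.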